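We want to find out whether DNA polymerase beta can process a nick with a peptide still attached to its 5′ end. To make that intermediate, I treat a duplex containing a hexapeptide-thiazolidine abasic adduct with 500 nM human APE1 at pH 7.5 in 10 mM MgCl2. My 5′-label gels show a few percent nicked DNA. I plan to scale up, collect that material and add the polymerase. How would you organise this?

Fix the incision step before scaling up. APE1 hardly touches this adduct at 10 mM magnesium, so your nicked material may come mostly from free abasic sites. The polymerase would then be acting on ordinary ends, and you could wrongly credit it with handling the peptide.

Anneal the duplex cold just before use, since the linkage reverts faster in double-stranded DNA. Incubate at 30°C in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Low magnesium is the main requirement, so check for EDTA carryover that could remove it altogether.

At about 6 nM duplex, start with 20 nM APE1 and sample for 40 minutes or more. Once extra enzyme stops helping, gain yield by waiting longer. Track adduct loss against a mock incubation.

Next, verify the intermediate with a 3′ label. Its downstream fragment should migrate more slowly than that from plain abasic DNA. Only then add polymerase, keeping a polymerase-free sample to measure spontaneous peptide loss. The outcome will describe this short adduct in vitro, without establishing repair in cells.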